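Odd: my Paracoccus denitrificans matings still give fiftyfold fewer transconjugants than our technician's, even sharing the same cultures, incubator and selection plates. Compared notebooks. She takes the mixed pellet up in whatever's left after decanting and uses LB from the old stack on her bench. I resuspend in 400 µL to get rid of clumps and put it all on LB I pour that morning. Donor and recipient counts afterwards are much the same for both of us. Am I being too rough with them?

Probably not, since your counts match hers. Your matings are more likely too wet. With 400 µL on a freshly poured plate, the cells stay suspended, whereas RP4-type transfer works best when they're packed together on a solid surface. Her thick slurry soaks straight into the older agar.

Spin down again after dispersing the clumps, take the pellet up in 30 to 50 µL, and spot it. Use plates as old as hers, or leave fresh ones unsealed and inverted at 37 °C for one to two days, since a brief spell in the hood may dry only the surface. Let the spot turn matt before incubating, and leave the plates unbagged so it dries fully.

To confirm, split one mix and try both volumes on her plates and yours, keeping cell numbers equal. If drying remains unreliable, collect the cells on a 0.22 µm filter and incubate that face up on LB.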